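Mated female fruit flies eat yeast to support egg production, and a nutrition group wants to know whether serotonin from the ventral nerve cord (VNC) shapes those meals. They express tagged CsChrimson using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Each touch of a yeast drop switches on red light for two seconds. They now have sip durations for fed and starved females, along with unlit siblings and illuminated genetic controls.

The usual approach subtracts the control mean from the test mean and calls the difference a VNC effect, but this assumes an expression pattern that the cross does not guarantee.

A cell makes CsChrimson if Trh-Gal4 is active and Flp has excised its Gal80. Besides VNC cells, a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons can meet both conditions. Red light reaches them all, so:

Measured difference = effect of activating VNC, SEL and PLP cells together.

One difference cannot be solved for three contributions. Nor can the SEL contribution be assumed to be zero, since those cells lie where sugar-responsive neurons do. That identification rests on position alone, and its relevance to females eating yeast is uncertain.

The group should therefore image the tag with a serotonin co-stain in several females of the tested genotype, count SEL and PLP cells, and attribute any change to every labeled group. To isolate the VNC contribution, they must remove the brain expression, verify its absence and see whether the change persists.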